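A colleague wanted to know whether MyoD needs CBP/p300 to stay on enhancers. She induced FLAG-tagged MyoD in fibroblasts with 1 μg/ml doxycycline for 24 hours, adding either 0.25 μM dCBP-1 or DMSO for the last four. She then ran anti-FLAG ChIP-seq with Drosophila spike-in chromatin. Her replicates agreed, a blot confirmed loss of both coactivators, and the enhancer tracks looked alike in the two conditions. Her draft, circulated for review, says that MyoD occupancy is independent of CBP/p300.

Match the amount of FLAG-MyoD between the arms before interpreting these tracks. Even a few hours of CBP/p300 degradation can raise expression of a doxycycline-inducible transgene. Below saturation, ChIP signal is roughly abundance times binding per molecule, so 1.5 times as much MyoD would conceal a one-third loss of binding. Her spike-in, replicates and depletion blot would all still look fine. Evidence for such a rise comes from one cell line, and the masking is inferred, so she should check her own cells as follows.

1. Quantify nuclear FLAG-MyoD in both arms by immunoblot, using the exact ChIP schedule.
2. If the levels agree, keep the doses. Otherwise, titrate doxycycline in the degrader arm until it matches the DMSO arm, ideally near physiological expression. Dividing ChIP signal by band intensity is no substitute, because binding can be saturable or cooperative.
3. Run ChIP at the chosen doses, confirming equal MyoD and loss of CBP/p300 in that same batch.
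4. Compare signal at sites rich in CBP/p300 before induction, and separately at sites poor in them. Avoid relying on peak counts, since a protein that loses its preferred sites can scatter across many more.
5. Corroborate with a catalytic inhibitor such as A-485 or an interaction-deficient mutant, checking abundance again. A mutant line needs its own titration and may require a very different dose.

For now, her draft can say only that signal was unchanged at equal doxycycline doses. If the blot shows extra MyoD after degradation, those tracks are compatible with dependence, and the ChIP needs repeating. If occupancy persists with matched protein and verified depletion, she can conclude that CBP/p300 is largely dispensable for maintaining it over those four hours.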